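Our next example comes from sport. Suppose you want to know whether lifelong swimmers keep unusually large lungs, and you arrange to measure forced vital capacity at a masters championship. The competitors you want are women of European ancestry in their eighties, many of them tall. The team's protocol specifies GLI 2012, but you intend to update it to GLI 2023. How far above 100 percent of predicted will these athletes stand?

They will stand lower after your update than before it. GLI 2023 predicts slower late-life FVC decline, and beyond about 78 in women of average height, its prediction exceeds every GLI 2012 group, European included. Tall women cross earlier. A larger denominator shrinks the swimmers' apparent advantage. So before changing the protocol, calculate both equations across your competitors' ages and heights, comparing litres and percentage loss per year. Then present their GLI 2023 scores beside scores from GLI 2012 Other, the four-group average that keeps the older age curve.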